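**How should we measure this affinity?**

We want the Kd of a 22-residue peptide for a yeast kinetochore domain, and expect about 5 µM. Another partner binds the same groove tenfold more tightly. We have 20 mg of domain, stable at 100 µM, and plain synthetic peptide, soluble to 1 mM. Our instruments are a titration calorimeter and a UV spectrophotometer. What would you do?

**Best answer**

Most people would worry about having enough protein, but 20 mg is ample for a small domain.

A short, modest binder with a tighter rival raises another question: will the detection method alter it? Attachments can transform behavior, as with a yeast cell-cycle mutant whose effect on mitotic defects reportedly reverses when tagged. In polarization assays, a dye can make a peptide insoluble, which is a reason to label its rival.

That requires something to be attached, however, and your calorimeter detects the heat of binding directly. Use your peptide as it is. Put 50 µM domain in the cell and 500 µM peptide in the syringe, in matched buffer. Subtract dilution heats and fit a single-site model.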